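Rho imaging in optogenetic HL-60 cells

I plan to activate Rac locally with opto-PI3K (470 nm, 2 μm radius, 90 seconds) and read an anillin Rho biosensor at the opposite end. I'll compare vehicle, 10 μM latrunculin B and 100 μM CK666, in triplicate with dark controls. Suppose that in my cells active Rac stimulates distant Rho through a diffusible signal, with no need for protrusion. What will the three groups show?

A misleading outcome would be a flat trace in drug-treated cells despite steady dark controls, wrongly suggesting that protrusion is required. One route would be failure to activate Rac, which dark controls cannot detect. Actin feedback does amplify Rac signalling, but opto-PI3K generates PIP3 directly, and PIP3 can activate Rac without polymerized actin. The input may weaken, but it is unlikely to disappear.

Another route would be loss of the readout. Latrunculin can raise basal Rho activity, leaving less room for an increase, although hiding the response would require near saturation. The usual anillin sensor lacks the actin-binding region and is recruited by Rho-GTP at the membrane, so it should still work without a cortex. A smaller fold change is more plausible than none.

Under the stated supposition, all three illuminated groups should show increased Rho signal at the opposite end, while dark controls remain flat. Diffusion across roughly 10 μm fits within 90 seconds for a cytosolic messenger. Vehicle cells will protrude at the illuminated site, latrunculin-treated cells will stay round, and CK666-treated cells will protrude poorly or bleb. Amplitudes may differ, but the distant Rho rise should persist with both drugs.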